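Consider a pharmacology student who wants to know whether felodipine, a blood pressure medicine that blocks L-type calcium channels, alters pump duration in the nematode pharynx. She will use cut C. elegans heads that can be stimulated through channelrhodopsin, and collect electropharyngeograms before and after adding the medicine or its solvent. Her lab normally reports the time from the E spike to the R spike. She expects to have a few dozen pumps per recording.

Question 1. Suppose her usual interval does not change. Why should she hold off saying that duration is unaffected?

Answer. With another L-type blocker, nemadipine-A, paced wild-type worms show longer contractions on video, while E-to-R in briefly treated cut heads can show no significant difference. R marks repolarization of the corpus, and the terminal bulb repolarizes afterward, at a small spike called r. Sparse evidence suggests that timing to r recovers the effect. Laboratories do not all agree, and the mismatch has not been established for felodipine, but it is cheap to check in traces she will already have.

Question 2. How should she collect and score the recordings?

Answer. She should give 10 or 35 ms blue pulses at 1 Hz, since faster pacing shrinks nemadipine-A's effect in wild type, and exclude the first five pumps. Most importantly, she should place E, R and r by hand on the same pumps, with the treatment concealed. Wherever r is indistinct she should record a missing value, because substituting R would force that pump's R-to-r to zero. She should report the fraction she could score in each group. Finally, she should find each animal's change in average E-to-R and R-to-r, and compare felodipine with solvent by two-sided tests.

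Question 3. What should she do with each possible outcome?

Answer. If r is often unreadable or the estimate is noisy, she should restrict her conclusion to E-to-R or film the grinder. To film it, she can hold intact worms on 10% agarose with polystyrene beads, capture 20 frames per second, and average many contractions on a kymograph, allowing for poorer drug access. If r is clear and R-to-r changes, she should report E-to-r as well. If E-to-R changes alone, she should keep her lab's measure. If neither changes, her next experiment should use more felodipine or a longer exposure.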